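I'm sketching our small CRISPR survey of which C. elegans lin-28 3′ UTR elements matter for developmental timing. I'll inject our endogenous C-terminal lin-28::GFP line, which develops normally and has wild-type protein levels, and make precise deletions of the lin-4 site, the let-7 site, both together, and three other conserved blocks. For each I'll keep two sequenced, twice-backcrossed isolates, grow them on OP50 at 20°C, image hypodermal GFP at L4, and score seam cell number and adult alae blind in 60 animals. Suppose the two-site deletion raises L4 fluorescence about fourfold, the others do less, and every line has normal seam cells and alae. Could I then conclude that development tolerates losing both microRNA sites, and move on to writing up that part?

A fourfold rise would show that your deletion really relieves repression, and two sequenced, backcrossed isolates make a background suppressor unlikely. Seam number and alae are the right readouts, since persistent LIN-28 should repeat the L2 divisions and delay adult differentiation. Sixty animals with no defects would put penetrance below roughly 5%, which is adequate for a claim limited to these traits at 20°C. L4 imaging comes after the critical fate decision, so it doesn't tell you the excess at that moment, but that affects your explanation more than the observation of tolerance.

What gives me pause is how the GFP line was validated. Normal development and protein levels show that the fusion supplies enough activity when it is regulated normally. You are now asking whether it does as much harm as native LIN-28 when it persists, and that hasn't been tested. Loss of lin-28 is recessive, so a fusion with, say, half the normal activity could pass your checks. That same fusion, derepressed, might stay below the threshold for delaying development where the untagged protein would cross it.

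Does anything in the survey exclude that? Fluorescence reports abundance, so it can't establish activity. Every isolate shares the tag, and none of the deletions produces a timing defect that would show this allele can cause one. I have no evidence that the tag does weaken LIN-28, but real tolerance and a mildly impaired fusion would both give your results. Separating them takes just one more edit, probably with the same guides.

So I'm confident you could claim tolerance in the tagged line, but I wouldn't yet extend it to native lin-28. Make the same two-site deletion in untagged N2 alongside your other injections, and score its seam cells and alae the same way. If those animals are normal too, write it up.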